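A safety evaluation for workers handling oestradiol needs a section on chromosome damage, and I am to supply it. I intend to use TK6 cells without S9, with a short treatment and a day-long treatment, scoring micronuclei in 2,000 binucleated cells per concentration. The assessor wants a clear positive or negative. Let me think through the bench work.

Those two treatments would have me handing over false reassurance. In this cell line, oestradiol leaves micronuclei at background after 4 or 23 hours, whereas 48 hours raises them at 40 µM and higher.

I'll keep both arms and set up a third, with its own vehicle control. It gets 48 hours of oestradiol, a wash, and 23 hours in medium containing 4.5 µg/ml cytochalasin B. The extra day adds little cytotoxicity, so I can use similar concentrations, making sure to include 40, 50 and 60 µM.

I still need to show that toxicity is acceptable. I'll count matching cultures without cytochalasin B and calculate doublings as log2(final count/starting count). Treated doublings should stay above about half of vehicle doublings.

Why the lag? The cells do pile up in G1 on the first day, and perhaps they need longer to reach mitosis in the compound's presence. That's only a guess, and the schedule works regardless.

I'll book the 71 hours and give the assessor no verdict until those slides are read.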